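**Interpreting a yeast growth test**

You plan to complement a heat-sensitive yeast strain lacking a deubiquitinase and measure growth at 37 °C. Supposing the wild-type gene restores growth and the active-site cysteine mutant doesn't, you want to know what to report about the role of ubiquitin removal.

That failure alone leaves the question open. In human cells, one seemingly inactive RNase L mutant rescues where the standard dead mutant fails, though other enzymes may not share this behavior.

Add mutants disabled another way, such as at a ubiquitin contact, and measure their expression and activity in your strain. Also test a catalytic-domain deletion in the knockout, keeping interaction domains intact.

If all fail, report catalytic dependence as plausible but unconfirmed. If both the deletion and a mutant lacking detectable activity restore growth, report that this enzyme's catalysis is unnecessary for it.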